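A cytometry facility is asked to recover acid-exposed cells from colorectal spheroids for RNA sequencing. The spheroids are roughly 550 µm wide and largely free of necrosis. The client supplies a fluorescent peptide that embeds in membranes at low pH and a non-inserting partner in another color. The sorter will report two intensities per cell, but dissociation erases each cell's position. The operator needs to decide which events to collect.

The gate follows from how a cell acquires label while the spheroid is intact.

First, both peptides adsorb near the surface. Write the control intensity at depth d as K(d) = bA(d), where A is adsorbed peptide and b reflects dye brightness.

Second, the active pH-low insertion peptide (pHLIP) also inserts, giving P(d) = a[A(d) + I(d)], where a is its brightness factor and I is inserted peptide. If insertion is followed by retention, as seems likely, I sums the insertion over the whole incubation. Delivery alone would predict dim central cells, but a day of accumulation makes them much brighter than rim cells. Thus adsorption gives a moderate outer 50 µm, both terms are small at roughly 50-100 µm, and insertion dominates the core.

Third, assuming similar adsorption and negligible insertion at the rim, a/b = P(rim)/K(rim). The acid-dependent signal is therefore S(d) = P(d) − K(d) × P(rim)/K(rim). On the sorter, rim cells should carry both colors, trough cells little of either, and core cells strong pHLIP alone. A one-color positive gate would merge rim and core.

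This leads to the following procedure:

1. Label intact spheroids for 24 hours with 2 µM pHLIP variant 3 and matched K-pHLIP control. Include parallel spheroids given each peptide separately.
2. Wash them all. Fix some in 4% paraformaldehyde and prepare 5 µm equatorial cryosections.
3. Subtract background, calculate S in 20 µm bins, and verify that only pHLIP rises beyond the trough. For a faint core, vary time and diameter to distinguish delivery from acidification.
4. Dissociate the unfixed spheroids and compensate for spectral overlap using the singly labeled cells.
5. Collect pHLIP-positive, control-negative cells and a pHLIP-negative comparison fraction.
6. Look for enriched oxidative phosphorylation and fatty acid metabolism transcripts as indirect support.

The section check matters because this profile is documented in only one colorectal line. Short incubations, different variants, and small or necrotic spheroids may behave otherwise. Converting intensity to pH takes separate calibration.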